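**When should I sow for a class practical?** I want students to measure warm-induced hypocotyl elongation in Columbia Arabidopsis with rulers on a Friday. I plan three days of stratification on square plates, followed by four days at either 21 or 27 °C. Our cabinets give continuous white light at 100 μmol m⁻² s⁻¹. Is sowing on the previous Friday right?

**Best answer:** Your calendar also fixes the stage at which the treatment arrives, against a background that affects the same trait. An organism's response to one cue often depends on both, so a timetable can decide whether a demonstration works.

Here warmth arrives at germination, under constant, fairly bright light. That combination gives only about a 20% increase on an already short hypocotyl. Students with rulers would probably conclude that temperature does nothing.

Pick the dates together with the intensity and day length. To keep your lamps as they are, sow on the Monday eleven days before class. Move all plates from the cold to 21 °C on Thursday, then shift half to 27 °C the following Monday. By Friday, warm seedlings should be three to four times as long as the controls. To keep your dates, dim to about 10 instead. A week of 8-hour days is another option in bright light.

If you add cry1 mutants, write the answer sheet for your chosen regime. Their percent response beats wild type's under your original plan, but appears smaller with dimming or cool pre-growth, for reasons still unknown. Rehearse in your own cabinets with at least 30 seedlings per group.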